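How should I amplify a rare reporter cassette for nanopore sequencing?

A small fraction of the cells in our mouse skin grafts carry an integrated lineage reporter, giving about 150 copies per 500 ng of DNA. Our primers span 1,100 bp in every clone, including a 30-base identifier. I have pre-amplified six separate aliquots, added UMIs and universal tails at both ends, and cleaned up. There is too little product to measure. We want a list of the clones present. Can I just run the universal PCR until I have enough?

Yes, an ordinary continuous PCR is the sensible choice.

The schedule needs more thought when scarce templates of very different lengths share a tube, say 0.7 to 10 kb, and you need library quantities without losing the long ones. There you would try four ten-cycle rounds, with bead cleanup and a one-third transfer into fresh mix between rounds, before considering size fractionation. Your target is 1,100 bp in every clone. No clone has a length advantage, so the extra handling has no size range to protect.

1. Keep the six aliquots separate, and put all of each tagged product into a PCR with the universal primers. Include a no-template control.
2. Use the polymerase manufacturer's conditions for your amplicon, counting the tails in its length. Start at about 30 cycles, ideally on a spare tagged aliquot, and adjust to the fewest that give enough DNA.
3. Run a little on a gel. You should see one band slightly above 1.1 kb and no such band in the control. If primer dimers dominate, revisit the annealing temperature and the cleanup after tagging.
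4. Clean with standard beads and measure the DNA by fluorometry.
5. Calculate library input as fmol ≈ 1,515 × ng / length in bp. For a tailed product of 1,200 bp, 100 ng is about 126 fmol. Barcode each reaction, then ligate and sequence according to your kit.
6. Group reads by UMI pair, discard chimeric pairings, and read the clone identifier from each group's consensus.
7. List the identifiers found in each reaction. Pre-amplification gives one starting molecule several UMIs, so use recurrence across reactions as your evidence for multiple original copies.

Rare clones can be missed through sampling alone. If the sixth aliquot still adds many new identifiers, process more DNA.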